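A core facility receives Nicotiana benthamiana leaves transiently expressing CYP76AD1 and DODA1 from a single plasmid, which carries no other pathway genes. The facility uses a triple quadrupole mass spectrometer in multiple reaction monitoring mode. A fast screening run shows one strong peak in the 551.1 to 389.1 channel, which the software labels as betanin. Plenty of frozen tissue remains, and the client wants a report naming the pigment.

Question 1. What does the transition establish, and which pigment is most likely?

Answer. It shows a compound of the right mass losing a glucose-sized unit. Betanin, isobetanin and gomphrenin I all do this. Accurate mass would not help, and all three absorb near 538 nm. The leading candidate here is gomphrenin I, because glucosylation has been left to the host, which seems to use betanidin's position 6 instead of the position 5 needed for betanin. A flavonol 3-O-glucosyltransferase could be responsible, since flavonol and betanidin glucosyltransferases overlap in specificity.

Question 2. How should the facility identify the peak?

Answer. The decisive test is retention time against both isomers. Obtain gomphrenin I, for example from Gomphrena globosa flowers, and locate betanin and isobetanin with beetroot extract. Request several leaves and harvest times, since the mixture varies, along with uninfiltrated tissue and a control carrying an added betanidin or cyclo-DOPA 5-O-glucosyltransferase.

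Grind the tissue frozen. Extract each milligram on ice in 10 microliters of 50% methanol with 1 mM ascorbic acid and 0.5% formic acid. Replace the fast screen with a 20-minute C18 gradient of 2–22% acetonitrile in 0.1% aqueous formic acid, and verify that it separates the standards.

Record m/z 551.1 and 389.1, remembering that 389 beneath a 551 peak is probably a fragment rather than free betanidin. Cover vulgaxanthin I with m/z 340.1 and an absorbance detector at 470 nm. Assign peaks by retention, then spike separate vials with each standard and look for growth without splitting. Expect betanin and essentially no gomphrenin I in the three-gene control.

Question 3. What may the report claim?

Answer. It may name the isomer supported by retention and spiking. Until then, it should say "betanidin glucoside, probably gomphrenin I," because that expectation has only narrow support. The report cannot name the host enzyme or extend the finding to other plants.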